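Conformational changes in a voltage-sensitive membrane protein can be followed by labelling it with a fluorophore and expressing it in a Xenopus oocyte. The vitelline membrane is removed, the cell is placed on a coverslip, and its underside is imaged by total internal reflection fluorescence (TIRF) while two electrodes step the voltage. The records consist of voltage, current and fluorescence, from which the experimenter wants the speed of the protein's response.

Most people first use clean glass, perhaps blocked with albumin. Either leaves only nanometres of saline beneath the cell, so the imaged membrane charges slowly through a high resistance, however fast the electrodes appear. Instead, hold it off the glass with a hydrated, conductive polymer cushion thinner than the roughly 100 nm evanescent field. Polyethylenimine (molecular weight about 750,000) works despite its positive charge. Apply about 8.6 mg/mL in saline to clean glass for 30 minutes, rinse extensively and keep it wet. Submillisecond clamping is unproven, so measure charging with di-8-ANEPPS.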